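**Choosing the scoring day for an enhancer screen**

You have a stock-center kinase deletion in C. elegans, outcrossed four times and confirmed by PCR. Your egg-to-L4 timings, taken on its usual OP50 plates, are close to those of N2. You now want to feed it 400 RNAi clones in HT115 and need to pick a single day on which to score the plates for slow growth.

Timings like these come from a whole mutagenized genome growing on one food. PCR confirms your deletion but says nothing about other mutations, which can be nearly silent on OP50 and severe on HT115 without any RNAi. The stock RB2355 carries one in the copper importer gene *chca-1*, whose loss roughly doubles development time on HT115. In such a background, a day chosen from OP50 timings could make every clone look like an enhancer.

**Remedy**

1. Bleach the stock and N2, and put eggs on OP50 and on pure empty-vector HT115. Do not chunk, since even 1% OP50 can mask the defect. Time growth to mid-L4 at 20°C in three replicates of over 50 animals, allowing at least five days.
2. Time an independent allele, ideally a CRISPR deletion in your N2. This is the key comparison. If a comparable null grows normally while your stock lags, suspect the background and consider screening with the new allele.
3. To keep the original allele, outcross it and establish several homozygous lines. Retest each on pure HT115, with siblings on OP50, and keep those matching the independent allele. Delay in every line could still mean linkage.
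4. If delay persists, try 10 µM copper chloride. Rescue suggests copper deficiency without identifying the gene. Map and sequence the mutation, confirm it by transgenic rescue, and genotype both loci to select recombinants. Adding copper to the screen would only hide it.
5. Now choose the day from the validated line's HT115 timings. Compare each clone with the same genotype on empty vector, and confirm hits in the independent allele.

The evidence comes from one gene in one stock, so the frequency of this problem is unknown and other cases need not involve copper. A delay shared by independent alleles and rescued by the kinase gene belongs in your baseline.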